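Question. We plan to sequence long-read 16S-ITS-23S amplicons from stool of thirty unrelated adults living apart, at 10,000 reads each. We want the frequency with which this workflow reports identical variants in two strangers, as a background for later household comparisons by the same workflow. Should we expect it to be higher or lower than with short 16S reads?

Model answer. A diverse mixture is being copied, so some sequences may be recovered badly. That misleads when missing reads are taken to show that an organism is scarce. This method can give zero reads for a genus at 10% or more while detecting it elsewhere, so neither depth nor other positives limit its abundance. The cause is unknown and laboratories' results are mixed, so any such claim needs checking with different primers.

Here, however, the quantity wanted is how often the workflow itself reports a match. Any losses are already part of that quantity, and a lost sequence cannot create a match. Expect a lower frequency, because long amplicons distinguish variants that short ones merge. Run the plan as written, and count the pairs sharing an exact variant.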